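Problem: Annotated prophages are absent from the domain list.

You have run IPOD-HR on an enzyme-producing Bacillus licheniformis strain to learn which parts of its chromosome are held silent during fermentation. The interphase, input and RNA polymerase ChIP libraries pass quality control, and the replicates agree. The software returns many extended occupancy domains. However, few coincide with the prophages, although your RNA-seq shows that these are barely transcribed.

Likely cause: The software searches only for enrichment, but some silencer-bound DNA is depleted from the interphase. Rok domains score negative in Bacillus subtilis. So do many AT-rich regions overlapping H-NS binding in Vibrio cholerae, where positive domains are GC-richer and enriched for metabolic genes. Relaxing a positive cutoff will never recover a trough.

Remedy:

1. View the scores across your silent prophages and note their sign.
2. Smooth the robust z-scores over 256 bp and, separately, over 512 bp.
3. Seed a domain wherever the median of the 512 bp track, across at least 1,024 bp, exceeds the 90th percentile of the 256 bp track. Use the 75th for loose calls. Extend while the median remains above threshold, stopping at zero crossings. These settings are starting points.
4. Multiply the scores by −1, recompute the thresholds and repeat. This is the essential change. Store the two classes separately.
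5. Keep negative domains only if IPOD is depleted relative to input before polymerase subtraction. Subtraction can dig false troughs at heavily transcribed genes.
6. In both classes, require low polymerase occupancy or expression, replicate agreement and adequate uniquely mapped input coverage. Mark poorly mapped repeats as missing.
7. Before filtering on composition, compare each class with the rest of the genome for AT content, mobile elements and known binding sites. Use permutations that preserve domain lengths. This indicates which class carries the silencer.

Verification: If a silencer deletion is available, examine it within the wild-type boundaries. Increased polymerase occupancy and transcript levels are the main test. A negative score should rise when the responsible protein is lost. Inspect domains individually, since only some may respond.

The complexes probably partition elsewhere during extraction, but this is unproven. Establish the sign for your own strain and protocol, and regard calls as candidates until binding or deletion data support them.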